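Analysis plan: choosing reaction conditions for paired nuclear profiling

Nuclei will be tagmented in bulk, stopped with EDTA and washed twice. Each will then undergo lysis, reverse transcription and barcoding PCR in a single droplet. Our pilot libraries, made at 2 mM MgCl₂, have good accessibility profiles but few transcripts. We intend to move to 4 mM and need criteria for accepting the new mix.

Before encapsulation, supplement the 4 mM mix with 1 µM decoy duplex that our primers cannot amplify and 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter, both final in the droplet. Extra magnesium alone improves RNA recovery but lowers the ATAC fraction of reads in peaks (FRiP). Tn5 and free adapters apparently survive EDTA and washing, so reactivated enzyme cuts released DNA while adapters prime unwanted products. The decoy should occupy the enzyme, and the blocker the adapters.

We will divide one preparation among five conditions: 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. Each will receive 90 minutes of reverse transcription at 42°C, with gap filling before the first denaturation.

At matched depth, we will accept the supplemented mix if FRiP approaches the 2 mM value, RNA UMIs per nucleus match plain 4 mM, and barcoding is unimpaired. Cross-modality reads will be removed separately, since their scarcity cannot exclude genomic background. The mechanism is largely inferred, and we will not assume that the additives are synergistic.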